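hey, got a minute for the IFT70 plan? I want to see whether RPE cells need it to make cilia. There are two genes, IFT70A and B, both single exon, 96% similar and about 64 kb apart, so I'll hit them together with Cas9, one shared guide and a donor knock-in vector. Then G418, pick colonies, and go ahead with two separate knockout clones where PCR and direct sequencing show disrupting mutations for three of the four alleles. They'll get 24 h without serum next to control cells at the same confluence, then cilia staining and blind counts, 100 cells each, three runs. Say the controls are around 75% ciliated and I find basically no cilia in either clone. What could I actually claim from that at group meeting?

Going from about 75% ciliated to basically none in two separate clones, with matched confluence and blind counts, says that RPE cells need IFT70 to make cilia under these conditions. That also fits its job as part of the IFT-B transport complex.

The thing someone will ask about is the fourth allele. It could carry a large deletion or insertion that your PCR misses, or it could still be functional. But think about which way that pushes the result. Leftover IFT70 would help the cells make cilia, so it could hide a requirement. It would have been a real problem if the clones had ciliated normally and you wanted to call the protein dispensable. In your scenario, either the fourth allele is dead too, or whatever it supplies isn't enough. Both mean that losing IFT70 function stops ciliation, so the gap only affects how you describe the genotype. I'd say “disrupting mutations confirmed in three of four alleles, with the fourth unresolved” and leave “complete null” off the slide.

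Since you're targeting A and B together, the claim applies to IFT70 as a whole and doesn't tell you whether either gene is enough alone. The natural next experiment is to put each back separately. Restored cilia would confirm the cause directly and show whether the two proteins can substitute for each other.

For group meeting, show the three runs for each clone beside the controls and say, “Disrupting IFT70A and IFT70B essentially abolishes serum-starvation-induced ciliation in two separate RPE clones, indicating that IFT70 is required for ciliogenesis in these cells.” That conclusion holds whichever way the fourth allele turns out.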